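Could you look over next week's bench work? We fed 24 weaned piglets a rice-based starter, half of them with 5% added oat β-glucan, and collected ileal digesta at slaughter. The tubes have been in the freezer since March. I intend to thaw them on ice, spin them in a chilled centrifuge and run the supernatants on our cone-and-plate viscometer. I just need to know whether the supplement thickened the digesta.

Measure every supernatant both unheated and after 10 minutes at 80°C in a sealed tube, mixing and cooling it so that temperature and shear rate match. Frozen storage can mask practically the entire β-glucan effect, so keeping everything cold risks a false negative.

Heat the control piglets' samples too, since they may roughly double in viscosity. Report both sets, and take heated supplemented minus heated control as your effect.

Heat probably redissolves aggregated polymer, though that is unproven. Your result will show recoverable thickening, and physiological values would require fresh, unheated digesta.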